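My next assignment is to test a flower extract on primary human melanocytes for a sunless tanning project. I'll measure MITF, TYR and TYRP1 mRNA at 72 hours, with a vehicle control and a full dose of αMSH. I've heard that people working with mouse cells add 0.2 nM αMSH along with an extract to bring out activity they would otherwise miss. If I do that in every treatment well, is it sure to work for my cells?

No, I can't count on it. The evidence comes from one herbal-mineral formulation in mouse B16F10 cells, and hasn't been established for human melanocytes. In that mouse line, a stimulator can leave all three transcripts flat despite a working positive control, yet raise them with low αMSH or keratinocytes. That gives me good reason to check before rejecting this extract.

I'll run vehicle, 0.2 nM αMSH, extract near its non-toxic limit, the two together, and 20 nM αMSH. At 72 hours I'll calculate 2^(−ΔΔCt) against β-actin, comparing the combination with low αMSH alone.

If 20 nM doesn't raise MITF and TYR, the assay needs fixing. If 0.2 nM acts alone, I'll lower it until it doesn't.

Should the extract work unaided, I'll skip priming. Should it work only in combination, I'll keep priming and report it as "active with priming". If both stay flat, I'll try keratinocyte co-culture, separating out the melanocytes before extracting RNA because both cell types would be human. I'll start with the five-condition plate.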